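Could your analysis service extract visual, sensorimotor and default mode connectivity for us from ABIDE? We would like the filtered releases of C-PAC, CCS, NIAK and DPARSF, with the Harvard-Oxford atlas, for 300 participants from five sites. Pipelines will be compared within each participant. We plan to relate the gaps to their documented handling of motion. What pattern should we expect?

Scanner differences needn't masquerade as pipeline differences, since each participant is compared with their own scan.

The weaker point is that a download category is standing in for evidence of processing. When files don't match their category, comparing their makers also compares treated with untreated data, and the whole result gets one explanation.

That happens here. ABIDE's filtered and unfiltered NIAK series are the same, for an unknown reason, while the other three pipelines have had their band-pass. Expect NIAK to show weaker within-network connectivity. Filtering plausibly accounts for a modest part, around 0.02–0.06 in Fisher z and most in the sensorimotor network, but is unlikely to explain a large gap. Your plan would attribute that part to motion handling too.

We suggest extending the request to both variants. We would compute the maximum absolute difference between them for every participant, and check spectra for attenuation above 0.1 Hz using each site's repetition time. We would then run one 0.01–0.1 Hz filter over all the unfiltered series. You would receive each network's gaps before and after matching, so that you can report the mismatch's share and treat motion as an untested explanation for the remainder.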